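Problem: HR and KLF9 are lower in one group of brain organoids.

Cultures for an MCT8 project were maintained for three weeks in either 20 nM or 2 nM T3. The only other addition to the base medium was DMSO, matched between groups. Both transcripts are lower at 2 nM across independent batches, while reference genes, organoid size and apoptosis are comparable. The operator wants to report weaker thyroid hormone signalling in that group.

Rejecting this qPCR result as unreliable would throw away a sound answer. Transcript direction misleads when it is used to judge chronic silychristin or deiodinase inhibitor treatment, because either can raise expression above T3 alone. Those experiments need measurements of T3 depletion and metabolites. These cultures received no inhibitor and differ only in hormone supply, so the ordinary reading applies. Normalise to the reference genes, calculate fold change as 2^(−ΔΔCt) against the 20 nM group, and summarise across batches. Report weaker T3-responsive expression at the lower dose.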